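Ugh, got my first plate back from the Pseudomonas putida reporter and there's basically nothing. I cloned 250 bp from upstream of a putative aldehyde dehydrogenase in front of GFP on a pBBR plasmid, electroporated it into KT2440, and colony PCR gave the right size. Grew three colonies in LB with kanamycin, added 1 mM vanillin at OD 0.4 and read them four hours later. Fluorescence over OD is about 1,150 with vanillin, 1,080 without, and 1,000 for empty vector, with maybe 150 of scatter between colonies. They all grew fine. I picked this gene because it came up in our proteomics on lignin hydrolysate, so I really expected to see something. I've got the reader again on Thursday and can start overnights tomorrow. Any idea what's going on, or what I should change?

My best bet is that vanillin isn't the inducer, since hydrolysate contains many other candidates. Alternatively, LB is causing catabolite repression, KT2440 is consuming the vanillin quickly, or your fragment lacks the promoter.

For Thursday, grow reporter and empty vector in LB and in M9 with 0.2% glucose, which also lowers background fluorescence. Test each with no inducer, 1 and 5 mM vanillin, and hydrolysate at your proteomics concentration. Read hourly for six hours, including a constitutive GFP control if available.

If only hydrolysate works, screen its components. If only M9 works, drop LB. Meanwhile, sequence the insert, confirm GFP has a ribosome binding site, and check whether the gene sits mid-operon. If everything stays flat, reclone about 500 bp upstream of the operon's first gene, after confirming induction by RT-qPCR.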